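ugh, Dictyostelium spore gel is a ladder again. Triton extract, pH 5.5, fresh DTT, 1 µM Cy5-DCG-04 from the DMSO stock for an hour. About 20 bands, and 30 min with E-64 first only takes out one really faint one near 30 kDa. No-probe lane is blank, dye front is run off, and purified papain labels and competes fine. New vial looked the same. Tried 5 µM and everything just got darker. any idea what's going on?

Most likely your spores contain very little active target, and the ladder comes from the probe's ester form. Straight from the stock it's an ethyl ester, which can label many unrelated proteins, and the free acid is often cleaner in extracts. A new vial or more probe won't help, and pure papain wouldn't reveal the problem. The faint 30 kDa band is probably your real signal, since dormant spores have much less cysteine protease activity than growing cells.

Just before use, mix 1 µl of 1 mM probe, 8 µl water and 1 µl of 100 mM NaOH. Leave it for an hour at room temperature in the dark (longer risks the epoxide and dye), then add 0.5 µl per 50 µl of buffered extract for 1 µM. Your enzyme may prefer the ester, so compare both forms with and without 50 µM E-64. The ladder should fade while the 30 kDa band stays.

The other possibility is poor extraction, since Triton alone barely opens spores. Check under phase contrast, and if they're mostly intact, bead-beat with 0.5 mm glass beads in 30 second bursts, cooling on ice between them. Less likely, an endogenous inhibitor is masking the enzymes, or an inhibitor cocktail has crept into your buffer.

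If the ladder persists, run spores beside vegetative amoebae, using about 20 µg each with 0.2 to 0.5 µM probe for 30 minutes. Give each an E-64 lane and a lane heated to 95 °C before labeling, and include a mix of the two extracts. If the ladder survives heating and resembles the Coomassie pattern while the amoebae give strong, competed bands, you have background over a scarce target. If the mix loses the amoebal bands, something in the spore extract is inhibiting them.

To clean it up further, spin the extract hard after bringing it to pH 5.5. Stop the labeling with four volumes of cold acetone and wash the pellet before adding sample buffer, because boiling with leftover probe can label proteins indiscriminately. Lower probe will dim the real band too, so judge each change by the difference with and without E-64.

If it stays faint, enrich from more extract with biotinylated DCG-04, or measure E-64-sensitive Z-FR-AMC cleavage, which avoids the ladder altogether. I'd also try a germination time course, since that band strengthening as amoebae emerge would be good evidence that the spores simply start low.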